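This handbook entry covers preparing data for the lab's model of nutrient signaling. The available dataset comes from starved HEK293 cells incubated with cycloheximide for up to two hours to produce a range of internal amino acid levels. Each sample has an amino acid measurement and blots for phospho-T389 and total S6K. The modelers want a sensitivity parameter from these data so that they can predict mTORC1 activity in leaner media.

1. Obtain the parameter from direct amino acid addition, even though this means new samples. Cycloheximide stops cells from renewing NPRL2, part of the mTORC1 inhibitor GATOR1. Later samples may therefore combine more amino acids with less inhibitor. A fit would credit both effects to amino acids and carry any exaggeration into every prediction.

2. Withdraw amino acids for 50 minutes to establish a low baseline. Any serum must be dialyzed, because ordinary serum supplies amino acids.

3. Restore normal medium concentrations with a warm, pH-neutral mixture containing glutamine, and include lower doses for the curve. Hold glucose and serum steady, since they also affect mTORC1.

4. Harvest at 10 minutes with mock-treated starved controls. Measure internal amino acids and fit phospho-T389 divided by total S6K, which accounts for differences in S6K abundance.

5. Before reusing any old data, sample cycloheximide and vehicle cultures at 0, 5, 10, 15 and 30 minutes for NPRL2, internal amino acids and S6K phosphorylation. Early points matter because a 15-minute half-life would remove about a fifth of NPRL2 within five minutes.

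6. Use an endogenous tag or an antibody verified against NPRL2-depleted cells, as the native protein is difficult to see. NPRL3 is stable and would give false reassurance.

7. Plot ln(NPRL2/loading control) against time and calculate the half-life as −0.693/slope. You need your own value because the 15-minute estimate describes tagged, overexpressed protein, and native turnover during starvation may differ.

8. Consider only times when amino acids and phosphorylation rise ahead of NPRL2 loss, noting that REDD1 decay could still contribute. If there are none, label the dataset as a translation inhibition response. Do not apply a numerical correction, because NPRL2's causal share is unknown.

9. Do not accept drug controls as clearance. Rapamycin silences either mechanism, other translation blockers also prevent renewal, and proteasome inhibitors move NPRL2 into the nucleus while reducing amino acid recycling.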